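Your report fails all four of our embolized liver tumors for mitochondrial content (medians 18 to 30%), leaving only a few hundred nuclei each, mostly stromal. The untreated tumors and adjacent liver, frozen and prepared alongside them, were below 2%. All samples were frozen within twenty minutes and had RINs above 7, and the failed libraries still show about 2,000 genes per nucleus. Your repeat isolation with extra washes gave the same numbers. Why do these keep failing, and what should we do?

Most likely, the embolized tumors were already dying before removal, and our mitochondrial cutoff is rejecting usable tumor nuclei. Nuclei contain no mitochondria, so these reads are carryover, but ischemically injured cells can yield nuclei with cytoplasm and mitochondria still attached. That would explain why washing made no difference. The clean controls, good RINs and 2,000 genes per nucleus argue against poor handling, so please don't commit more tissue yet.

First, we should reanalyze all the existing libraries with a provisional mitochondrial ceiling of about 50%, keeping the count floors and doublet removal. Any high-mitochondrial cluster should be labeled separately and subclustered, since it may hold most of your missing malignant cells. Rejected barcodes with a high intronic fraction, good gene counts, tumor markers and, where present, inferred copy number changes are real tumor nuclei. We would keep them, and exclude mitochondrial genes from normalization and clustering in every group. Cleaved caspase-3 staining or necrosis on adjacent sections would support death within the tissue, because neither depends on nuclear isolation.

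The second possibility is that debris from necrotic areas is pelleting with the nuclei and contaminating every droplet. Empty droplets would then carry substantial mitochondrial counts, with similar absolute amounts across cell types. The stromal nuclei passing makes this less likely as the whole explanation, but CellBender or SoupX can reduce that background.

The third is that many barcodes are cytoplasmic fragments of dying cells. These would have few intronic reads and little MALAT1, and cannot be rescued. An adjacent H&E section will show how much viable tumor was there, which RIN cannot tell you.

If reanalysis recovers too little, we should examine one preparation with DAPI and a TOMM20 antibody. Attached mitochondria would call for slightly stronger or longer detergent lysis, tested at about three, five and ten minutes. Free debris would call for DAPI sorting or an iodixanol gradient. Either way, we would cut from the viable rim, accepting that this underrepresents dying regions, and process an untreated tumor alongside. Probe-based profiling of fixed tissue is the fallback.

The current, mostly stromal remainder should not be used to assess treatment. When you interpret the rescued data, repeat key analyses with and without the high-mitochondrial nuclei and confirm findings on sections, because extra cytoplasmic RNA in only the embolized group can mimic differential expression.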